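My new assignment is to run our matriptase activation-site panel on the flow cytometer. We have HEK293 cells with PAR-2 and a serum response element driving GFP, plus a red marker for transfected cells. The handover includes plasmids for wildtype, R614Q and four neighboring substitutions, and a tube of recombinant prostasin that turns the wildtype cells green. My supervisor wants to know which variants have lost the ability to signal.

I must coexpress active, full-length prostasin so that it is anchored on the cells carrying each variant. The protein in that tube could leave R614Q dark even though this zymogen can signal roughly like wildtype, and I would wrongly blame the missing cleavage.

I'll fix the HAI-1 dose, gate on red cells, and divide GFP intensity by that of no-matriptase cells with matching prostasin. R614Q must light up, while S805A matriptase and S238A prostasin controls stay dim, before I trust any negatives. The discrepancy is established only for R614Q, so I'll also run protein-treated samples for comparison.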